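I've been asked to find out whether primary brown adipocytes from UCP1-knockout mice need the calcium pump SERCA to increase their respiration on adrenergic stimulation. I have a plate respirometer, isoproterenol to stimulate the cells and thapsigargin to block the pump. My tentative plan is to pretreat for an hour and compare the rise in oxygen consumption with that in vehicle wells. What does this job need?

Thapsigargin lifts resting respiration in these cells while leaving the isoproterenol peak intact, at least at 5 μM for an hour before 100 nM agonist, in 25 mM glucose and 2% fatty acid-free albumin. If I pretreat, I'll subtract an elevated baseline and get a smaller rise that looks like inhibition.

So the drug has to go in during the run. I'll record resting respiration, inject thapsigargin or vehicle, read for an hour and then stimulate. For each well, I'll calculate both peak minus pre-drug rate and peak minus post-drug rate.

An intact peak won't settle it, since the drug could add respiration while also removing a SERCA-dependent share. I'll want parallel FCCP wells to check for a respiratory ceiling, plus two separate tests: 72 hours of SERCA2 knockdown and an hour of 20 μM BAPTA-AM, verifying lower expression and calcium buffering. The response in these cells largely survives both.

I'm dropping the pretreatment. I'll report both subtractions and judge SERCA dependence once those tests are in.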